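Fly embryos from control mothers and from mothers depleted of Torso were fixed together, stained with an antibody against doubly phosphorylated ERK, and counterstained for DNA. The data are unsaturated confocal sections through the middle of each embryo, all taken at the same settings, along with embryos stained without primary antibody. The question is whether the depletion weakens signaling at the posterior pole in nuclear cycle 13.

The right measurement follows from what makes a pixel bright. With strongly expressed GFP:Grp1[PH], brightness reflects where a lipid sensor settles, and poles can stay bright without Torso, possibly through binding to lipids other than PIP3. That calls for membrane-to-cytoplasm ratios in single buds, aligned on mitosis. Here the signal comes from an antibody against activated ERK, whose polar staining depends on Torso. An ordinary regional comparison is appropriate.

Write the intensity as I = B + kE, where B is background, E is activated ERK and k is the staining and detection efficiency. Subtracting B leaves kE. Dividing one region by another in the same embryo approximately cancels k, giving:

R = (posterior mean − B) / (trunk mean − B).

Estimate B from the embryos without primary antibody. Select cycle 13 embryos by nuclear density, place matching regions in each, and calculate R. If the trunk is too close to background for stable division, use posterior minus trunk throughout. Compare genotypes with a Mann–Whitney test on one value per embryo. A lower value indicates weaker terminal signaling.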